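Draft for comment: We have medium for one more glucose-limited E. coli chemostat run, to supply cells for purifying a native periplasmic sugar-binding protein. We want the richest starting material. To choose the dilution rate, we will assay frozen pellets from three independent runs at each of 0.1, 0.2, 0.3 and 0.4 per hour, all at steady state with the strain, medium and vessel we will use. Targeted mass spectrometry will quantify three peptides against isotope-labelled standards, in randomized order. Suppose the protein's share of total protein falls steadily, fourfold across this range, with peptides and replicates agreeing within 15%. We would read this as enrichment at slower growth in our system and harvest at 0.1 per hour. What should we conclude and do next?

Your comparison can pick the dilution rate provided that it measures the protein faithfully and that the harvest resembles the runs you sampled.

The first doubt is that freezing can release periplasmic proteins, and cells grown at different rates may leak differently. However, protein released inside a frozen pellet stays in the tube and is counted in a whole-pellet digest. Anything lost to the medium before pelleting would also be missing from your harvest. Interference or incomplete digestion could distort one peptide, but is unlikely to give three peptides the same steady trend, and the labelled standards and randomized order deal with instrument drift.

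Next, a larger share of total protein might conceal a smaller amount of material. Maintenance consumes more of the glucose at slow growth, but for E. coli at 0.1 per hour the loss of biomass is generally modest, nowhere near fourfold. Running at 0.4 would deliver four times the culture per hour, so hourly output of your protein could be similar. It would come with about four times as much contaminating protein, though, and you asked for the richest starting material.

Could the final run behave differently? Glucose-limited cultures are known to select mutants with altered sugar uptake, but three independent runs agreeing within 15% argue against a chance takeover producing this trend. You are also keeping the strain, medium and vessel, so nothing is being carried over from another system. The direction fits the known induction of scavenging transporters when glucose is scarce. Some of these peak at intermediate growth rates, but your steady decline would exclude that among the rates tested. The true maximum could lie below 0.1, yet chasing it would stake your last medium on an unmeasured condition.

On those results, I would be confident that the protein is enriched at slower growth across this range in your system, as you propose. Run the chemostat at 0.1 per hour, harvest at steady state as before, and purify.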